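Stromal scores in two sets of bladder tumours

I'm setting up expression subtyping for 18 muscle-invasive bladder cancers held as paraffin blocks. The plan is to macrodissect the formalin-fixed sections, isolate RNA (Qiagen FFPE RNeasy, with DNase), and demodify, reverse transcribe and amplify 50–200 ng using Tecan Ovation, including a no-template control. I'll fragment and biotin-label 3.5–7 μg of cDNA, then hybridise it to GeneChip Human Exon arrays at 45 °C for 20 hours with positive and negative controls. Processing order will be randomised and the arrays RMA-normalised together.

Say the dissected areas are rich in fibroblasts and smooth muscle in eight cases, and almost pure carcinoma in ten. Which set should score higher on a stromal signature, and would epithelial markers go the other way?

I start from the fact that each array measures pooled RNA from whatever was scraped off the slide. Fibroblasts contribute transcripts such as COL1A1, COL3A1 and DCN, while smooth muscle contributes ACTA2, MYH11 and DES. With broadly similar amounts of cDNA hybridised and the arrays normalised, a larger stromal share means a smaller epithelial share.

Could extraction carryover upset that? Guanidine salts can lower the 260:230 ratio and, in sufficient amounts, inhibit reverse transcription. But the ratio can drop at concentrations well below those that trouble enzymes, and the amplified cDNA is purified before labelling. Serious inhibition would show up as a failure to yield the required micrograms. To reverse my comparison, it would have to erase a severalfold difference mainly in one group, and I see no reason for that here.

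I also wonder about formalin damage, which adds noise and compresses differences. However, the FFPE version of Ovation includes random priming and suits fragmented RNA, both groups receive the same treatment, and a signature averages over many abundant transcripts. Joint RMA aligns the overall intensity distributions while still letting stromal genes rank high in one sample and low in another.

As a rough illustration, if stroma supplies 5% of the RNA in the nearly pure samples and 40% in the others, stromal transcripts rise eightfold before any array compression. The epithelial share falls from 95% to 60%, only about 0.7 log2 units.

So I expect the eight fibroblast- and muscle-rich cases to score clearly higher on the stromal signature. Epithelial markers such as EPCAM, CDH1 and KRT8 should go the other way, averaging higher in the ten nearly pure carcinomas, with a smaller gap and more overlap because tumours vary in their own expression. Both shifts would reflect the composition of the dissected tissue.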